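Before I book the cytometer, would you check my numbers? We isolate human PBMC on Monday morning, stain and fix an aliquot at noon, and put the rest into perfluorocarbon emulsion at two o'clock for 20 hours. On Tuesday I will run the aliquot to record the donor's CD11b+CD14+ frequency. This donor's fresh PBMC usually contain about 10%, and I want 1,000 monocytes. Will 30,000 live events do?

Go ahead with 30,000 live events. At 10%, you need 1,000 / 0.10 = 10,000, so you have a threefold margin for ordinary variation. A much larger allowance is needed when PBMC are stained after a night in perfluorocarbon emulsion, because the measured monocyte frequency can then fall to about a tenth of the unlabeled value or less. Your aliquot is stained and fixed before any emulsion is added, so labeling cannot affect it. Allow for your normal staining losses, gate as usual, and report the result as the donor's starting frequency.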